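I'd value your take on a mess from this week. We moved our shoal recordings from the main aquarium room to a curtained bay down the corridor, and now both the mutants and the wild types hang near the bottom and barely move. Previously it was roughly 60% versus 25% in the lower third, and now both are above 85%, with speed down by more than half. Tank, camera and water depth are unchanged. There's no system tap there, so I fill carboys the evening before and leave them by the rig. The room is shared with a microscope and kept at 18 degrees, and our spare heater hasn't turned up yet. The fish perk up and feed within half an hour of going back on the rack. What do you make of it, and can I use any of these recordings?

Your fish are almost certainly cold. Carboys left overnight will be near 18 °C, roughly ten degrees below the rack, which explains the sluggishness and quick recovery. These recordings can't support a genotype comparison, so exclude them all, but your earlier data stand.

- Confirm it by measuring the carboy water tomorrow morning.
- Until you have a heater, fetch system water just before use in an insulated container, and keep waiting fish warm too.
- Change the water between shoals and check that it stays within a degree of rack temperature.

Try a spare wild-type shoal first. If they still hug the bottom in warm water, check the bay's lighting and vibration. Rest the chilled fish for a week or two before repeating, or use naive siblings. If the genotype gap doesn't return in warm water, retest both out in the open room, since shelter may hide a mutant's bottom-dwelling even when wild types behave as before.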